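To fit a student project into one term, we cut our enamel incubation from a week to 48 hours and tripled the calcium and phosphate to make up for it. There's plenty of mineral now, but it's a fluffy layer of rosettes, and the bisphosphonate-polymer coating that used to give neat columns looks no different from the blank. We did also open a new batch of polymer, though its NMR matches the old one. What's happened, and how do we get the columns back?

Tripling the calcium and phosphate is by far the likeliest cause. The solution is probably so supersaturated that crystals nucleate everywhere and settle as rosettes, swamping the coating's control. With matching NMR, the polymer is an unlikely culprit.

Return to the original concentrations and pH, stand the slabs vertically in a generous volume, and replace with fresh solution daily. Ordered growth takes days, and stronger solution is a poor substitute, so run the full week with all groups in parallel, which still fits comfortably into a term. If you must stop at 48 hours, expect short columns at best.

To check the cause, leave both solutions without enamel at 37 °C for a day. Cloudiness or sediment in only the tripled one points to spontaneous precipitation.

Include a blank and, if any remains, the old polymer. If only the new batch fails at the original concentrations, check its molecular weight and residual salts.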